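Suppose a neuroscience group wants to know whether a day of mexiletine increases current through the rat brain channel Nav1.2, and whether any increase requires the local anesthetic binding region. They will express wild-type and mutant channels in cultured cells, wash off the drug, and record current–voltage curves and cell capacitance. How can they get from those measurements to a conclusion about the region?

A point mutant tests one substitution, so a surviving response cannot exclude a whole region. In human Nav1.5 in HEK-derived cells, mexiletine's slow enhancement survives F1760A, at the classic acute-block residue, but disappears with Y1767A. The pattern in Nav1.2 is open, so the group should locate both positions by alignment and mutate each.

Measured current reflects baseline expression as well as treatment. Each transfection must therefore be split between drug and vehicle. Taking peak current divided by capacitance as density, define each construct's response as:

R = mean density with drug − mean density with vehicle.

A response can be lost only if one exists, so wild type must show a rise. Otherwise, change the preparation or dose.

Dependence on a residue then appears as:

D = R(wild type) − R(mutant).

This is the construct-by-treatment interaction, tested with cells nested within transfections. Either lost binding or altered folding, trafficking or gating could make D positive. If D is convincingly positive for either mutant, the group should report that the residue matters and leave binding unresolved.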